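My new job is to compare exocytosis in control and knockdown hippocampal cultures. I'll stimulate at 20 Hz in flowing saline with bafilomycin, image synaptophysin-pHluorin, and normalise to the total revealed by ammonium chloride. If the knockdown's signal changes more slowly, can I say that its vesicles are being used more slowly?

I'm inferring fusion from fluorescence while membrane is being recycled. If a label can come through that cycle unchanged, events go uncounted. FM4-64 can do so by returning inside before it has left the membrane. That isn't seen in every laboratory, and with that dye I would run a cyclodextrin scavenger during the train and check against faster-leaving FM2-10.

The trouble needs a dye that must depart in order to report, however, and I have none. My reporter brightens when the vesicle loses its acidity on opening, and bafilomycin prevents reacidification after retrieval. Each vesicle therefore registers its first fusion. I'll use the saline as planned, and read a slower rise as slower first use of the vesicle pool.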